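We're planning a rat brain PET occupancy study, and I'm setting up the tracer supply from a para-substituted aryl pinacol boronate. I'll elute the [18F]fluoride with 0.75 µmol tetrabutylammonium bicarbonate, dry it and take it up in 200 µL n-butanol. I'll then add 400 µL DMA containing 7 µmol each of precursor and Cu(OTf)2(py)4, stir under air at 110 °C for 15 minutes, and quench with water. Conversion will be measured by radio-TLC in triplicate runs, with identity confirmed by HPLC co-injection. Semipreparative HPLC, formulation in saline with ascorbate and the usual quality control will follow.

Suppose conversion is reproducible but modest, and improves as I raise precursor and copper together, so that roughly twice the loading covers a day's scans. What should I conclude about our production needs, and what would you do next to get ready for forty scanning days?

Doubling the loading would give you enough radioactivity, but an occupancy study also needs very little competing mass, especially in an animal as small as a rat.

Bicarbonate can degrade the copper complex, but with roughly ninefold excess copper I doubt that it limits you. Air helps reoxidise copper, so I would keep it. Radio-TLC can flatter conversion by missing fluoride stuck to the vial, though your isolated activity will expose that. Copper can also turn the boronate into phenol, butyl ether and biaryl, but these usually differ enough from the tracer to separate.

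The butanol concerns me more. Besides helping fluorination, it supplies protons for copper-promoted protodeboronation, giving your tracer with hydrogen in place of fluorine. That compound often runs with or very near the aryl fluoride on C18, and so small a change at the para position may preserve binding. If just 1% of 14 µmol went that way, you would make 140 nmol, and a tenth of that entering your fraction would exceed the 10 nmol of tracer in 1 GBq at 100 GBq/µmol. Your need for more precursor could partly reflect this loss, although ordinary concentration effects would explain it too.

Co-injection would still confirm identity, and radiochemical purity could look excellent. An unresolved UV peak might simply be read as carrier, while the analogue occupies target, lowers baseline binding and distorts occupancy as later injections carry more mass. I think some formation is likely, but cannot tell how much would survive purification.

Using less boronate would ease that problem, so could the same reagents give more product if combined differently? Your loading curve describes only premixed copper and precursor. Mechanism alone would not pick a better sequence, but there is experimental evidence that conversion can rise markedly when fluoride has a few minutes alone with copper. Support across substrates is slight, so yours needs its own comparison before you accept doubled loading.

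Stir the butanolic fluoride with 7 µmol of copper complex in 100 µL DMA for 5 minutes at room temperature. Add the 7 µmol of precursor last, in 300 µL DMA, and heat at 110 °C for 15 minutes. Run triplicates against the premixed version. If it helps, repeat the loading curve with the pre-stir in place and buy for the lowest loading that reliably covers a day's scans. Qualify that process with one formulated batch, using a hydrogen analogue standard to check separation and the mass in the day's last injection.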